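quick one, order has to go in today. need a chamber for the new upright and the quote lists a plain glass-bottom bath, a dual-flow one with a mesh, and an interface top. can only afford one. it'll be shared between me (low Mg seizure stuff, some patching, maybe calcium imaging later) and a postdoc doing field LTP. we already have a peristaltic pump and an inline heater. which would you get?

Get the dual-flow with the mesh. Perfusing both faces improves oxygenation, which helps low-magnesium seizures, and it also suits patching, calcium imaging and field LTP. Start around 5 mL/min total, at 32 °C measured in the bath. With zero magnesium and 5 mM potassium in this chamber, rat slices mostly give seizures, while mouse slices often give spreading depolarizations too, so record DC-coupled to tell them apart.

Before ordering, confirm that it fits your stage and that your objective and condenser can both focus on the raised slice. Check that your pump has channels for two inflows plus outflow (or use vacuum), and that your heater can warm both feeds. Add a slice anchor and spare mesh.

The glass-bottom bath would win only if patching were your main job, since its optics are cleaner. The interface top is excellent for seizures and LTP, but rules out water-immersion objectives.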